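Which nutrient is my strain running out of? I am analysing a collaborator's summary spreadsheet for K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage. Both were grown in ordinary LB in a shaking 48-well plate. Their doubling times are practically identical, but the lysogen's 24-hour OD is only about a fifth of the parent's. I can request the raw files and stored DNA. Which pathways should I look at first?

This lysogen can grow normally in LB, then crash early in stationary phase to around 10-30% of the parent's final OD, apparently because the prophage induces unaided. An endpoint hides that history, so request the full curves and calculate 1 − final/peak.

For each medium, get qPCR on the exponential starter and final whole culture. Take ΔCt = Ct(phage) − Ct(chromosome), then calculate the fold increase as 2^(starter ΔCt − final ΔCt). Falling OD plus a large increase supports lysis. The evidence is limited, so don't generalise across Stx2a phages: uninduced 933W lysogens can release no detectable phage.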